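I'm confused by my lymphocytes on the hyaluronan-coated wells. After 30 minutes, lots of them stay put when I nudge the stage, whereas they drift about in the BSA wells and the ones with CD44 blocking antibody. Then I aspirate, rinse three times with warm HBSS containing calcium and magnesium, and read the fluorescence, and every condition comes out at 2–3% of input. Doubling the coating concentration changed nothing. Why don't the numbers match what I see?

Your washes are most likely stripping off cells that really are bound. CD44 holds hyaluronan through weak, fast-releasing bonds, which can survive a nudge but not the meniscus passing over them during aspiration. Your BSA and antibody controls suggest the binding is specific, and more coating wouldn't protect it from that force.

To confirm, photograph the same fields before washing and after each rinse.

- If the cells disappear, stop emptying the wells. In a 96-well plate, leave 100 µL behind, then slowly add and remove 150 µL at the wall with wide-bore tips. Repeat only until the BSA wells are mostly clear, usually four or five exchanges.
- If plenty remain but still read 2–3%, suspect the readout. Subtract cell-free blanks, run a dilution series of labeled cells, and check that free dye isn't inflating your input value. Use bottom reading, or lyse both input and test wells in equal volumes.

If even gentle exchanges remove them, let gravity do the washing. Fill the wells completely, seal without bubbles, invert for 10–15 minutes, and image the coated surface while still inverted, if your optics allow. Alternatively, take images before and after a standardized nudge and count the stationary fraction.

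Keep both controls in triplicate, and scatter conditions across the plate so that pipetting order doesn't masquerade as a difference in binding.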